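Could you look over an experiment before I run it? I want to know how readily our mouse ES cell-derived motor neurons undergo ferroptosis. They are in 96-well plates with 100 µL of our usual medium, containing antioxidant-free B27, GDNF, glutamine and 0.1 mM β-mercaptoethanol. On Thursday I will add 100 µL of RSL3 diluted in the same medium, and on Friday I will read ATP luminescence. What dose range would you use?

Run as written, this assay could label sensitive neurons resistant. β-Mercaptoethanol (BME) can protect against RSL3 even with antioxidant-free B27, and even though RSL3 inhibits GPX4 downstream of cysteine supply. Fix the medium before choosing doses.

1. Check the recipe for other thiols and antioxidants, then divide one differentiation into equally dense arms with and without BME.
2. Gently rinse and refeed each arm with its assigned medium, and dilute the drug in that medium too. Topping up with 100 µL of BME-free solution would still leave 0.05 mM.
3. Apply twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours. Verify that vehicle wells stay healthy without BME.
4. Calculate viability as 100 × (treated − blank) / (vehicle − blank), using each medium's own vehicle wells and cell-free blanks.
5. Read sensitivity from the BME-free curve, and confirm that 1 µM ferrostatin-1 prevents the death.

Labs report mixed results on this protection, so measure yours by dividing the EC50 with BME by the EC50 without it.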